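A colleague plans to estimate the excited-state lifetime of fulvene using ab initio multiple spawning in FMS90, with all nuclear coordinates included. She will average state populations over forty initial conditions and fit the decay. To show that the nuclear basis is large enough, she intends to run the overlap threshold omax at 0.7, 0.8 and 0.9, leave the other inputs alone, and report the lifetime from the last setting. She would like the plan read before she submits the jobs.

Most people would start by raising omax, expecting it to admit more basis functions. But FMS90 uses that number twice. A child must overlap its parent by more than omax when spawned, then overlap existing functions by less than omax after back-propagation. Raising it relaxes the second test while tightening the first, so her series is no convergence test.

In a two-dimensional butatriene cation model, both 0.9 and 0.1 reject useful children and slow population transfer. The effect of such extremes in full-dimensional molecules is not established, but avoiding them costs little.

She should set omax to 0.6, keep poptospawn, the minimum population needed to spawn, at 0.01 or below, and lower the coupling threshold csthresh until the populations stop changing. That last step can matter more than omax.

She should also repeat a subset of identical initial conditions at 0.4, comparing populations and counting accepted and rejected spawns. Agreement means keeping 0.6. If a difference survives more initial conditions, she should try lowering omax for parent-test rejections, or raising it for redundancy rejections.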